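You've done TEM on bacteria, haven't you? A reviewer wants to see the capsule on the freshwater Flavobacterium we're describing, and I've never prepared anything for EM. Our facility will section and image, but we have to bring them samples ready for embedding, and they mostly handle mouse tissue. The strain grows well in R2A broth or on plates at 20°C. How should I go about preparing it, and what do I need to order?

I haven't done bench work myself, but I'd use lysine-ruthenium red fixation. Routine tissue processing collapses or strips capsules, and these additives help preserve and stain acidic polysaccharides.

Order ruthenium red, L-lysine acetate, sodium cacodylate, and EM-grade glutaraldehyde and methanol-free formaldehyde. Ask the facility to supply and ideally handle the osmium tetroxide. Work in a fume hood and collect the waste, remembering that cacodylate contains arsenic.

Prepare both late-exponential broth cultures and young plate growth, since capsule production can differ. Pellet 5 to 10 mL gently, around 2,000 g for 10 minutes, or lift colonies straight into fixative. Aim for a pellet about 1 mm across, without washing or vortexing.

Use 0.1 M cacodylate, pH 7.2, containing 0.075% ruthenium red as the buffer throughout, avoiding phosphate, which can cause precipitates. Fix for 20 minutes on ice in buffer with 2% formaldehyde, 2.5% glutaraldehyde and 75 mM lysine acetate. Add the lysine just before use and keep to time, because the mixture can gel. Wash twice, fix for three hours on ice in the same mixture without lysine, then wash three times. Set loose pellets in 2% low-melting agarose.

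Deliver the samples in cold buffer, ideally that day. Ask for one hour in 1% osmium with ruthenium red, followed by ethanol dehydration and embedding in LR White or their usual epoxy. Include a conventionally fixed sample for comparison and, if available, a known capsulated strain.

Before booking, check India ink mounts for halos to choose the best growth condition. If halos are clear but TEM shows little, ask about high-pressure freezing with freeze substitution, which better preserves delicate capsules.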